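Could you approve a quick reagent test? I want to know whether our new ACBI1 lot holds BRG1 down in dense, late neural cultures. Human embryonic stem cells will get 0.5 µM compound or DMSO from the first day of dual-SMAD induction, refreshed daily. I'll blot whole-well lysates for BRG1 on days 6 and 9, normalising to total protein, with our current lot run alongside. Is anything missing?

Housekeeping proteins can drift during differentiation, but your total-protein normalisation takes care of that.

I did notice that depletion begins together with the differentiation signal. That can let an early fate choice proceed as though the target were still there. With ACBI1, it hides the crest shift that a day's pretreatment produces, probably through residual BRG1 or a delay in chromatin change.

Your cultures may well miss that shift too. It could only mislead you if you drew conclusions about fate, however, and you're asking how much protein remains days later, with both lots on one schedule. Run it as written, and accept the new lot if it suppresses BRG1 as well as the current one on both days.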